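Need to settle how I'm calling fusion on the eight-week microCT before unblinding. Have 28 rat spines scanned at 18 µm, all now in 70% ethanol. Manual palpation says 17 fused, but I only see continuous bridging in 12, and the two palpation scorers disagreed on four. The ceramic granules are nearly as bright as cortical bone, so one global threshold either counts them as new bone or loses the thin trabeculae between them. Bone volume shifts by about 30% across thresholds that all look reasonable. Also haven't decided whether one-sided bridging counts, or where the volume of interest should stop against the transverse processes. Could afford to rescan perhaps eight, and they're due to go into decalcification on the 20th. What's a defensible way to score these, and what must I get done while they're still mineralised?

I'll define fusion as continuous bone between the transverse processes on at least one side, confirmed in two planes by two blinded readers, with a third breaking ties. Touching granules won't count without connecting trabeculae. Bilateral fusion and palpation become secondary outcomes. Seventeen versus twelve is unsurprising, since fibrous union can feel solid.

For volume, I'll segment granules with a high threshold plus shape, dilate that mask by one or two voxels, then apply one fixed bone threshold, reporting sensitivity at ±10%. If separation fails, I'll report total mineralised volume. The region will run between the facing edges of the transverse processes, excluding native bone.

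Before the 20th, I need to check every reconstruction and pilot two rescans at 6 to 10 µm, with a density phantom and spare granules in ethanol. If that helps, the other six slots go to discordant spines, purely as validation. Repeating palpation won't settle anything because ethanol changes stiffness.

I'll also photograph specimens, mark section planes from the scans, and reserve a few for undecalcified resin histology, or all that carry fluorochrome labels. Backscattered electron imaging on those can separate ceramic from bone. The rules and scores get dated before unblinding, and any unresolved spine can wait in ethanol.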